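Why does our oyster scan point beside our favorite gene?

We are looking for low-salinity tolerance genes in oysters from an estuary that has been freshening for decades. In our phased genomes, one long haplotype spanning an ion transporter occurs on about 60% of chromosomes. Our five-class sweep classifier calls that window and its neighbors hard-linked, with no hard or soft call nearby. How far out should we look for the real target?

One common haplotype among diverse others occurs both beside a finished sweep and at the center of an unfinished one. That is probably why classifiers taught only finished sweeps call most partial hard sweeps linked, and few soft. Your transporter could itself be the target.

Before searching outward, retrain with partial hard and partial soft classes (final frequencies 0.20 to 0.99), plus their linked versions. This typically recovers most partial hard sweeps while barely affecting existing classes. Not every lab sees this, so test both classifiers on fresh oyster simulations, including centered sweeps at 60%.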